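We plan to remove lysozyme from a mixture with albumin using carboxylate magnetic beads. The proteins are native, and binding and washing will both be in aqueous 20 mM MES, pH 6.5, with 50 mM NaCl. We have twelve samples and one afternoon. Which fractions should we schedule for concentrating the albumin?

You'll be choosing fractions from the proteins' charge in water, which is sound only if the procedure leaves them in that state. Unfolding and a change of solvent can overturn such a forecast. In SP3 cleanup, for instance, these beads capture over 90% of albumin from pH 6.0 MES with SDS and Triton X-100, with no pH adjustment, although both partners are negative. The added ethanol probably aggregates the denatured protein onto them.

Your proteins stay folded and never meet ethanol, so this is ordinary cation exchange. At pH 6.5, lysozyme is positive and binds, while albumin is negative and should stay mostly in solution. Collect each supernatant, pool it with the first wash, and book the afternoon for concentrating those twelve pools.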